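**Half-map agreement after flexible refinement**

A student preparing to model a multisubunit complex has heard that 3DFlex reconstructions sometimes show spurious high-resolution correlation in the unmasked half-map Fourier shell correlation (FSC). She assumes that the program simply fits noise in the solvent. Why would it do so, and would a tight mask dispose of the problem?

The customary reliance on a tightly masked FSC hides this warning without establishing that fine detail is trustworthy. Overfitted background noise is the leading hypothesis, but edge or interpolation artifacts beyond the mask could also produce the pattern.

She should compare masked and unmasked curves with those from conventional focused refinement of the same particles. If only 3DFlex is affected, one practicable route, not necessarily the best, preserves its view of mobile subunits. She should build those into a copy filtered well coarser than the suspect range, then refine the complete model against the conventional map.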